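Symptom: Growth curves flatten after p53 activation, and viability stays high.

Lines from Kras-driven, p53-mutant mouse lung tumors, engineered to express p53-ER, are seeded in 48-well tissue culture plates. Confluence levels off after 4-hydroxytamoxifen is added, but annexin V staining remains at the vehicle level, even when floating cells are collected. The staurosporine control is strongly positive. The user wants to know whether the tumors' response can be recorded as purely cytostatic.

**Likely cause:** Every measurement was made on cells attached to plastic. That format can reveal p53-driven arrest while hiding the apoptosis that occurs in Matrigel and in tumors. Staurosporine validates the stain, but cannot show that p53 is able to kill under these conditions.

**Remedy:** Move the death assay into 3D, retaining plates for comparison.

1. Establish well-separated colonies from several lines in 3:2 Matrigel and medium for about 48 hours.
2. Treat both formats for 72 hours with 100 nM 4-hydroxytamoxifen or vehicle, replaced daily. Include cells without p53-ER.
3. Without dissolving the gels, apply calcein AM and ethidium homodimer. Determine dead / (live + dead) through multiple planes.
4. Stain matching gels for cleaved caspase-3.

**Interpretation:** If both readouts climb above vehicle, record apoptosis and state the format. Discount death found solely inside large colonies. Use EdU to establish whether arrest also occurs.

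**Caution:** This behavior is known from a single mouse system, where mainly high-grade tumors respond, and experience elsewhere is mixed. Check it in your lines and, where possible, stain tumors for TUNEL and Ki67.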